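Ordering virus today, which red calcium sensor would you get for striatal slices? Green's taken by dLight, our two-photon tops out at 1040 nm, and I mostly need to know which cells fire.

I'd get jRGECO1a. It excites well at 1040 nm and is sensitive enough to be a good default for identifying active cells. Use AAV1 or AAV9 with a synapsin promoter, or a Cre-dependent version for D1 or D2 cells. Start with 300 to 500 nL at around 5 × 10¹² vg/mL and allow three to four weeks.

Choose jRCaMP1a instead if you plan blue-light optogenetics, since blue light photoswitches jRGECO1a and can mimic a response. It is slower and has a smaller response range.

Single spikes in spiny projection neurons can go undetected, so calibrate with a few cell-attached recordings before calling cells silent. Also, dLight excites poorly at 1040 nm, so try about 1000 nm for simultaneous imaging.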